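Can something look right and still fail? In ageing mutant flies, nerve branches on the flight muscles often hold their length, or grow, while their synapses deteriorate. The usual stain shows membrane with or without synapses, so measuring branches misses the decline.

Or take tiny channels cast in a plastic that softens in water. Fresh from the mold they look excellent, but soaking and heat sealing remove half their depth or more, so early inspection overstates flow. Each inspection stops short of something that function requires.

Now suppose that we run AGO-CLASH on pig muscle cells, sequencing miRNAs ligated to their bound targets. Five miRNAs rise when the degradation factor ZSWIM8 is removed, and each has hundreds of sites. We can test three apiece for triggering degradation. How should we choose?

A chimera is our stained branch, our unsealed channel. It shows binding, whereas degradation usually demands extensive 3′ pairing too. Probably for that reason, the commonest chimeras in mice can be ordinary targets. Labs disagree, but I would suspect that counting could waste our pig experiments.

So admit even modestly supported sites. Keep those with a perfect seed match, no more than seven straight mismatches after it, and at least six straight pairs in the miRNA's last 13 nucleotides. Both paired segments must be conserved. Sort by predicted binding energy of the 3′ region alone, most negative first, and see whether known triggers rank well before taking your three.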